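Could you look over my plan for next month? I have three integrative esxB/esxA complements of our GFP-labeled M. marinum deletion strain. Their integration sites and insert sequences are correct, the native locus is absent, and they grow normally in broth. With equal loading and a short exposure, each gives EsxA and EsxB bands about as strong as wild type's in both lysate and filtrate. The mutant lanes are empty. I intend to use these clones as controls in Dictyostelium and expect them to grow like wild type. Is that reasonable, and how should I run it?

Yes, that is reasonable. Blots become misleading when a genetically correct clone has little or no visible EsxA. Such a clone can still restore roughly wild-type growth, apparently because very little protein is needed, so discarding it would be premature. Your clones show both proteins at wild-type strength on a short exposure, so that concern does not arise. Take the blot at face value. You have no need for longer exposures or a search for trace protein.

1. Commit to all three clones now, and report each of them. Fix your comparison time as well, for example at 72 hours.
2. Infect Dictyostelium with the clones, wild type, and the deletion mutant in parallel. Check that the starting bacterial loads are similar.
3. Record GFP fluorescence for about 72 hours at 25°C. Run at least three independent experiments with fresh cultures.
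4. Divide each curve by its initial reading to obtain fold change.
5. For each clone in each experiment, calculate (complement − mutant)/(wild type − mutant) from the fold changes at your chosen time. A value of zero matches the mutant, and a value of one matches wild type. Base the uncertainty on differences between experiments.
6. Accept a clone when it consistently outgrows the mutant and comes close to wild type. Present the blot separately as your evidence of expression.

I would expect good rescue. Should a clone unexpectedly fail, examine its envelope lipid PDIM by thin-layer chromatography, because losing PDIM can impair growth in amoebae despite good EsxA expression. Normal hemolysis would not rule that out. If you later want to make claims about vacuole damage, measure it directly. For the growth assay, you can proceed as planned.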